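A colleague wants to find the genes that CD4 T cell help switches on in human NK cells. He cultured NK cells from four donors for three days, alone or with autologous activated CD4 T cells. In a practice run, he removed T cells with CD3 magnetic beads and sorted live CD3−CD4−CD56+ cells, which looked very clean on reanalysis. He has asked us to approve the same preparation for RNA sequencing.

The preparation should change before sequencing. NK cells in contact with activated T cells can take on CD3 and dim CD4 staining. His sort rejects these cells, and the magnetic step may remove them too. Because help depends on contact, he would probably sequence the least helped cells and underestimate expression changes.

He should drop the depletion and label NK cells with CFSE before mixing, including controls. After dispersal with EDTA and pipetting, he should sort live, dye-positive singlets with confirmed NK markers, allowing for dye dilution. CD3-dim and CD4-dim cells belong in the sample. Only events as bright as T cells from the same well should be rejected.

Purity should be judged by label or NK markers, with starting targets of at least 95–98% and under about 0.5% T cells or conjugates.

The effect on expression is reasoned but not demonstrated. He can test it by sorting the CD3-dim fraction separately, checking for single cells by microscopy, and comparing it with the negative fraction. Its CD5, CD4 and CD40LG transcripts should be far below T cell levels.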